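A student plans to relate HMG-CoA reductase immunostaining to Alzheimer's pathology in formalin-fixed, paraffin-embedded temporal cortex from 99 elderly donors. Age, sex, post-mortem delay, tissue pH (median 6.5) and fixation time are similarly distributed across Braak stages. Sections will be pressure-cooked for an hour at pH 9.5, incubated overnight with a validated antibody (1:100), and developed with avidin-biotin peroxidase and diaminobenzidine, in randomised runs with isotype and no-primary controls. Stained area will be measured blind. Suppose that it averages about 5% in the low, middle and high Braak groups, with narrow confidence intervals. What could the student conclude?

My first thought is whether the staining could be flat for a technical reason. An hour of alkaline pressure cooking is harsh and can unmask endogenous biotin, which avidin-biotin detection would report as signal. To hide a real difference, that background would have to make up much of the 5%. But it would also appear in the isotype and no-primary sections, so if those are clean and the tissue is intact, I can set it aside. The antibody is validated, and fixation, pH and post-mortem delay are balanced, so I have little reason to suspect that preservation cancels a trend.

Next I wonder about cell composition. Advanced disease brings neuronal loss and gliosis, so fewer neurons with more enzyme each could give an unchanged total. That would require opposing changes to balance closely across all three groups, with cortical shrinkage also affecting the density of surviving cells. It is possible, but I wouldn't favour it over simple stability, and it would not make the area measurement wrong. Cell counts would be needed only for a claim about expression per neuron.

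I also ask what area can detect. Diaminobenzidine staining is not linear with protein amount, and a cell already above threshold adds little area by becoming darker. Modest changes in abundance could therefore be missed, although a substantial gain or loss of positive cells should show.

With clean controls, I would accept this as an informative negative result. The student can conclude that the HMG-CoA reductase immunoreactive area in temporal cortex is about 5% regardless of Braak group in these elderly donors, and that the narrow intervals argue against any sizeable association. I would report the between-group differences with their confidence intervals to show how large an effect is excluded. The finding does not establish that enzyme activity or cholesterol synthesis is unchanged, since neither was measured.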